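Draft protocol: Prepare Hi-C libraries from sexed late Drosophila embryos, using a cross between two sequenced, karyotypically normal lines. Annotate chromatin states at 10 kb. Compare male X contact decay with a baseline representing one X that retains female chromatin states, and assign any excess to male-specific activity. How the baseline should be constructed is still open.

Comments: Aneuploidy often undermines fly Hi-C in cultured lines, but these embryos come from normal stocks.

The baseline has to describe one member of a couple after the other has gone. Simple subtraction can do that only if the survivor stays as it was, and something released from a restraint often doesn't.

Phased or downsampled female reads would still describe an X paired with its homolog. Modelling suggests that a truly lone copy decays more slowly, probably through increased flexibility. Either shortcut could thus give too steep a baseline and inflate the role of activity.

Build one that allows refolding:

1. Simulate homologs with female states, tethering all active, three-quarters of Polycomb and half of other beads.
2. Rerun with identical settings, but start the copies apart without tethers.
3. Sample a few hundred trajectories, counting contacts within 160 nm.
4. Use the slope change over 50–375 kb as a provisional pairing-only baseline for the coverage-matched difference between the sexes.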